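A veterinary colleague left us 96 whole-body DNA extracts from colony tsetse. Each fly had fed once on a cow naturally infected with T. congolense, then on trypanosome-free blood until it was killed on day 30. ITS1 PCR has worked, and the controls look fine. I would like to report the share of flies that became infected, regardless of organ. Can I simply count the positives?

You can. Counting whole-body positives overstates infection when a fly may have swallowed parasites within roughly the past eight days, as with freshly trapped tsetse. That is when you would leave out the abdomen and test the head and proboscis.

Here the only infected meal was 30 days before death, so its residue should be long gone and a positive indicates parasites that persisted. Divide the T. congolense positives by the number of amplifiable extracts and attach a binomial confidence interval. Whole bodies rightly include the midgut infections that your question covers.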